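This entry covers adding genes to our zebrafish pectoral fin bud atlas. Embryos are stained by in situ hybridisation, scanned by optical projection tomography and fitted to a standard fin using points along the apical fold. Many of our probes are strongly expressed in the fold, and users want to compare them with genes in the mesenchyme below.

Most people first develop NBT/BCIP until the fold looks striking. That hides its autofluorescence and removes the landmarks.

1. Detect strong fold genes with fluorescent tyramide, because the fold then stays visible for fitting.
2. Flag overlap beneath the fold in dark specimens as probably false. Expect hidden epithelium to map inward, rather than outward with a gap.
3. Map known fold-only and mesenchyme-only markers, because their overlap reveals your error in fins.
4. Assign layers from sections, since even fluorescent maps cannot reliably separate tissues that touch.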